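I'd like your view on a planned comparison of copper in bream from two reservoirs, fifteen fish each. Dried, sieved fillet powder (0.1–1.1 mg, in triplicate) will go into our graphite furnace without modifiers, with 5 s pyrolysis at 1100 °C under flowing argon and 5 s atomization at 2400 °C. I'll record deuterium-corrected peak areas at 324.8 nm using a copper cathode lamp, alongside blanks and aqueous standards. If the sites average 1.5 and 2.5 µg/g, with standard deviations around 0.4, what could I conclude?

A deuterium lamp averages background across the spectral bandpass, so finely structured molecular absorption at the copper line could be subtracted incorrectly. To explain your result, though, that error would have to differ between reservoirs by the equivalent of 1 µg/g, or 40% of the higher site's signal.

That is implausible here. Pyrolysis at 1100 °C under flowing argon drives off most of the smoke-forming organic material while retaining copper, leaving some char and at most a few tens of micrograms of minerals. A 0.5 mg portion supplies about 0.75–1.25 ng of copper, which gives a strong signal at 324.8 nm, and the worst structured backgrounds lie at much shorter wavelengths. Both groups are also muscle from the same species, so any small residual error should shift them similarly.

Average the triplicates and treat each fish as one observation. With fifteen per site and standard deviations of 0.4, the standard error of the difference is about 0.15 µg/g. This gives t of about 6.8 on 28 degrees of freedom, with P well below 0.001.

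You could conclude that bream sampled from the second reservoir have clearly higher fillet copper, by about 1.0 µg/g dry weight (95% confidence interval roughly 0.7–1.3), or about 1.7 times the concentration at the first.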